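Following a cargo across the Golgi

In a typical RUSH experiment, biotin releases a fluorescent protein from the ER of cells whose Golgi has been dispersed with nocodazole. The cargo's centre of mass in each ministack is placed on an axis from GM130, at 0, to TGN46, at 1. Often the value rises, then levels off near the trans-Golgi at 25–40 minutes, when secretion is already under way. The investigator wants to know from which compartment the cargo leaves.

It is tempting to read the plateau as the exit site, but the cargo may already be concentrating in the trans-Golgi network (TGN). A centre of mass is Σfᵢxᵢ, the sum of each cargo fraction times its position. Thus 30% at 0 and 70% at 1 reads 0.7, however many stacks you average. Continuing arrival from the ER probably sustains the cis pool.

1. Chase for at least 60 minutes, until the ER is empty but the Golgi is still measurable.
2. Include galactosyltransferase, and see whether cargo first matches this trans marker and then passes it.
3. At plateau times, count immunogold by electron microscopy in each cisterna and the TGN of more than 15 stacks. Look for separate cis and TGN peaks.
4. Immunoblot a soluble reporter bearing a site for furin, a mainly TGN protease. Mostly intact protein in cells, with only cleaved protein in medium, supports passage, although furin also acts beyond the Golgi.

Conclude TGN passage when imaging, ultrastructure and cleavage agree. The evidence is mainly from HeLa cells and laboratories' results are mixed, so run these checks in your own system.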